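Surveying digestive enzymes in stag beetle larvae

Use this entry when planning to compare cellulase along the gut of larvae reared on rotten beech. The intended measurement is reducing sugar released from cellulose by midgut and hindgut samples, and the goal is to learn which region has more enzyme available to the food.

1. Start by slitting each segment and any peritrophic membrane, and collecting the contents with their enzyme-bearing wood. In adult Odontotaenius disjunctus, whole midguts rank first, but their contents retain only about a fifth of the activity and trail the combined hindgut's.
2. Assay contents and walls separately, since larvae may divide activity differently.
3. Check recovery by confirming that the two roughly add up to intact segments from other larvae.
4. Calculate contents ÷ (contents + wall) for each region. Similar shares make whole segments acceptable. Otherwise, rank by contents and show walls alongside.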